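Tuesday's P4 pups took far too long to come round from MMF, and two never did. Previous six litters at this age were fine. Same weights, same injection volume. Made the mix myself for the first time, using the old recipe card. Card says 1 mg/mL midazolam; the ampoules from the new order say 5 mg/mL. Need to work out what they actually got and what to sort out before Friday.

They most likely got five times the intended midazolam, assuming you drew the card's volume from the 5 mg/mL ampoules. If your recipe is the common mouse one of 5 mg/kg, that means 25 mg/kg, with medetomidine and fentanyl unchanged. The usual flumazenil dose may not have covered that, and it wears off sooner than midazolam, which fits the slow recoveries and deaths.

To confirm, check Tuesday's ampoule, because 5 mg in 5 mL and 5 mg per mL are easily confused. Multiply the stock volume you drew by 5 mg/mL and divide by the total mix volume to get the actual concentration. Multiply that by the injected volume in mL and divide by pup weight in kg for the dose. Check the other two stocks and the antagonists against the card too, especially medetomidine versus dexmedetomidine, which is about twice as potent.

Label Tuesday's mix as not for use and set it aside until the incident is reviewed. For Friday, make a fresh batch with one fifth of the card's midazolam volume and replace the difference with saline. Alternatively, dilute one part stock with four parts sterile saline and follow the card as written, which is more accurate for tiny volumes. Keep the usual reversal doses, and have someone check both the arithmetic and the labels.

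Tell the vet and whoever holds the protocol today, and record the deaths and calculated dose. Check the survivors for warmth, milk and weight gain, and flag them in your data, since heavy sedation at this age can affect brain development. Rewrite the card with mg/kg doses, stock strengths and final concentrations, and warn anyone else using the new order.

On Friday, take one or two pups through to full recovery before doing the rest, keep them warm, and agree a repeat flumazenil dose with the vet beforehand. If they are still slow, stop and check the reversal mix and pad temperature.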